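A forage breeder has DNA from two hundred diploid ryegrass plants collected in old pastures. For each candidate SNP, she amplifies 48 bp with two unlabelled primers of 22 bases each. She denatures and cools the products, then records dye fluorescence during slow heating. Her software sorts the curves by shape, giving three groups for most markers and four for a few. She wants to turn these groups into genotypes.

The procedure follows from how a heterozygote's product accumulates.

The primers cover 44 of the 48 bases, so an unknown neighbouring variant will usually lie beneath one. Even a 5' mismatch can weaken binding to the original chromosome. Once copied, that site takes on the primer's sequence, and both alleles multiply equally. Any initial delay is therefore preserved.

With ideal doubling and a delay of d cycles, the perfectly matched allele's share is p = 2^d/(1 + 2^d). Random reannealing pairs strands from different alleles with probability H = 2p(1-p). These heteroduplexes make the early shoulder.

With no delay, H is 50%. A two-cycle delay gives p = 0.8 and H = 32%, while just over three cycles gives p = 0.9 and H = 18%. The curve thus approaches the matched allele's homozygote, and assigning it to the nearest group can give a false call.

This model has little direct experimental support, and not every 5' mismatch will matter, so each marker needs checking.

1. Because any primer position may count, align available ryegrass sequences and avoid variants along both entire primers. Keep spare markers.
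2. Because only some plants will carry a mismatch, screen about two dozen diverse individuals in normalised and derivative views. Expect one heterozygote shape and up to two homozygote curves, usually 0.6 to 2 °C apart, although A/T and G/C homozygotes may overlap.
3. Because loading errors also distort curves, repeat samples with additional shapes and withhold persistent cases.
4. Because primers overwrite their sites, use outside primers to sequence about 500 bp around the target from an unusual heterozygote, a typical one and a homozygote.
5. If either site varies, discard the assay. Recover essential markers by sequencing, or by moving the primer and revalidating.
6. Because H vanishes as p approaches 1, complete dropout looks normal. Check retained assays with replicates and sequences from every group, including homozygotes, in each new population.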